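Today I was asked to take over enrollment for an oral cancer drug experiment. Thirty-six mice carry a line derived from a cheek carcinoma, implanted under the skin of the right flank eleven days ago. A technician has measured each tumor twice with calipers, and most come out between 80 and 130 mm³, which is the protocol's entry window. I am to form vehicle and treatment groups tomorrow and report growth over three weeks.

A snap decision to discard these readings because this is a cheek carcinoma would confuse the cells' origin with their location. Calipers mislead when a small tumor is buried in cheek muscle. There they enclose so much normal tissue that 100 mm³ can mean nearly nothing, even on blinded repeats. For those animals I would want CT baselines, or else allocation on a fixed day with no fold-change.

These tumors are under flank skin. A nodule of this size stands out from the body wall, and the jaws can be placed around it with little besides skin in between. There is no surrounding cheek muscle to pass for tumor, so I will follow the ordinary protocol.

First, I will confirm that each mouse has a distinct, palpable nodule and meets our welfare criteria. Tomorrow's measurements will record the longest diameter and the width perpendicular to it. I will calculate length × width²/2 and average the duplicates. A nodule measuring 8 by 5 mm, for example, gives 100 mm³.

Next, I will enroll animals within the stated window and record why any others were left out. I will sort them by volume and randomly assign one of each neighboring pair to drug and the other to vehicle.

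The technician will then measure three times a week using the same calipers and light pressure, with group labels and earlier values out of sight. We will track body weight and ulceration and apply the approved humane endpoints.

Finally, I will compare the groups' log-volume growth curves with a model that accounts for repeated measurements, and show absolute volumes alongside fold-change from entry. The formula remains an approximation of shape, as in any flank experiment, but nothing here calls for scans or a different entry rule. Allocation can go ahead tomorrow.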